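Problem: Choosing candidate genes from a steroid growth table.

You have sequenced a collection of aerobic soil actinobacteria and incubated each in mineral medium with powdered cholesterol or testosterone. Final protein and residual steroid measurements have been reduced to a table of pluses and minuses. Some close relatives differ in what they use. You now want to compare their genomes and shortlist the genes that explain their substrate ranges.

Whether a bacterium grows on a steroid can depend on the carrier used to deliver it, and the requirement belongs to the particular strain and steroid. Some pairs need methyl-β-cyclodextrin, some need tyloxapol, and others accept either or need neither. Water solubility and growth on another steroid do not predict which. A minus obtained with powder could therefore send you searching for a missing gene in a strain with a working pathway.

Repair the table before comparing genomes.

1. Retest every negative pair with methyl-β-cyclodextrin and, separately, with tyloxapol, alongside the condition with no carrier. This matters most, because adopting one carrier for everything can still leave false negatives.

2. Start with 0.5–1 mM steroid and either 0.5–1.5% cyclodextrin or 0.05–0.5% tyloxapol. Check that each strain tolerates those carrier levels on a known substrate.

3. Give each condition an inoculated control without steroid and an uninoculated control with steroid. Extract whole cultures and look for metabolites.

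4. Calculate net growth as protein with steroid minus protein without it. Calculate the fraction removed as 1 − (steroid in culture ÷ steroid in uninoculated control).

5. Repeat remaining negatives with an extra organic substrate that the strain grows on, again under all three delivery conditions. Include steroids for which the genome shows no dedicated cluster.

6. Score sole-carbon use only where net growth and removal coincide without extra substrate. One reproducibly positive condition is enough. List complete removal without demonstrated growth separately from transformation to accumulating metabolites, and record the conditions for every entry.

Build the gene shortlist from this revised table, treating negatives as not detected under the conditions tried. Carriers cannot replace missing enzymes, so some negatives may persist. The evidence for carrier requirements comes from few strains, and your retests will show how much they matter in your collection.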